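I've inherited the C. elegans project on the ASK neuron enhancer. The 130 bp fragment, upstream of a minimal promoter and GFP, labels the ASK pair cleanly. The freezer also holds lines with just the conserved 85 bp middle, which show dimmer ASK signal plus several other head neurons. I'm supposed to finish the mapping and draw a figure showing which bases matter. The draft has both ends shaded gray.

A core that drives expression alone can go completely dark when its flanks are replaced instead of removed. Those edits leave different spacing and junctions, so I can't shade the ends gray yet. The extra head neurons bother me too. The middle may label ASK through broad activity that is handled differently in the whole element.

I'll keep the 130 bp fragment as my reference. I need left, right and double deletions, each paired with a same-length substitution, and I'll score ASK separately from other neurons.

If a substitution goes dark, I'll be tempted to blame a new repressor site. That becomes less plausible if each end does it independently. I'd check with a second filler and intermediate native truncations, and confirm silence in several independent marker-positive lines beside the reference.

Afterward I'll reverse, split and block-mutate the middle, carrying informative mutations back into the reference.

I don't know how common this behavior is, and our ends may prove unimportant. For now, the caption can say only that the isolated middle gives weak, broadened expression.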